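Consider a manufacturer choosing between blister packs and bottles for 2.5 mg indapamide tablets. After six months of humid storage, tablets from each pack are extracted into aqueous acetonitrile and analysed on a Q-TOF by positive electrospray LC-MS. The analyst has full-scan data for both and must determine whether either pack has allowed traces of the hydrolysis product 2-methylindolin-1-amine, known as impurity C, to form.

The search should begin at m/z 147.0917 ± 0.003. Oxidation-prone amines of this kind may be observed predominantly as [M+H−2H]⁺, leaving the conventional [M+H]⁺, here 149.1073, too faint to reveal trace amounts. The heavier ion serves only as corroboration. A peak at 147.0917 does not prove identity, however, because protonated 2-methylindol-1-amine, an oxidation product, has the same elemental composition. Assignment requires a retention time match, preferably with standards of both compounds. As the supporting evidence is narrow, analysts should confirm their choice of ion in freshly spiked tablet extract.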